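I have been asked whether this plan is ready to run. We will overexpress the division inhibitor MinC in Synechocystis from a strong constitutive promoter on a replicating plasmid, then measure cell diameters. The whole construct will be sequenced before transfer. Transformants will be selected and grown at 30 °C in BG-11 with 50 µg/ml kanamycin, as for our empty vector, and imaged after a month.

A cloning error is the obvious fear, but full sequencing covers it. What bothers me is that a dose suited to the bare vector is being applied to one that makes a protein the cell needs in measured amounts. Where plasmid number can vary, harder selection probably rewards cells with more copies, and they get more of the protein whether they can bear it or not.

For us, that could mean enough MinC to stop division altogether. We might lose every line and declare overexpression lethal, when gentler selection would have given us a usable strain.

I know that wild-type Fremyella diplosiphon overexpressing BolA from a plasmid sustains only about 3.5 µg/ml kanamycin, against 50 for the empty vector. With another protein in another species, a tenfold gap is only a suspicion, but I won't approve the plan without checking.

I will add low-dose plates, then set up twofold liquid dilutions from 50 down to about 1.6 µg/ml, with plasmid-free cells at each dose. Every culture will go through several subcultures, since first growth in Fremyella can suggest a dose about four times too high. At each transfer I will pellet a sample and look for blue pigment released by lysis. We will image at a dose that gives repeated growth without lysis and keeps the plasmid, once an immunoblot confirms excess MinC against the control grown at that same dose.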